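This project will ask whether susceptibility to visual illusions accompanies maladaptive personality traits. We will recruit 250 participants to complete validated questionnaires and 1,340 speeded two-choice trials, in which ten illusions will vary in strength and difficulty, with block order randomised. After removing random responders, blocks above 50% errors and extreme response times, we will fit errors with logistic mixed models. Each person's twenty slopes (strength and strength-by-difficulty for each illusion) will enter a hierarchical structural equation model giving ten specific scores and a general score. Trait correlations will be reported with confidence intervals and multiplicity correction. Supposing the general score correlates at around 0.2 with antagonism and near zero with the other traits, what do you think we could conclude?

Let's start with precision. With 250 people, a correlation of 0.2 has a rough 95% interval of 0.08 to 0.32 and a p value near 0.002, which survives correction across five or so traits.

Now we ask what else differs in antagonistic participants. They might put less effort into 1,340 trials, and that would not cancel across illusions, because a general score collects whatever the tasks share. To produce 0.2 alone, disengagement would need to correlate at roughly 0.45 with both measures, which is a lot after our exclusions. Direction matters too. Lapses and hurried guesses raise errors on easy trials and generally flatten logistic slopes, making people look less susceptible. With higher scores meaning steeper slopes, that would tend to hide our positive association. We would also expect general carelessness to show up with disinhibition, which it doesn't.

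Could our exclusions create the pattern? Dropping blocks above 50% errors may remove some strongly susceptible people's data along with misunderstood instructions. That mostly compresses the range, and it is unlikely to manufacture a link with just one trait.

So we could conclude that greater general susceptibility, as measured by this task, modestly accompanies antagonism, sharing about 4% of its variance. We should confirm that the score's loadings point in that direction. The other traits show no association, although correlations up to roughly 0.12 remain compatible, and claiming specificity requires comparing the correlations directly. We could not infer causation, or say whether the difference lies in perception itself or in resisting misleading context.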